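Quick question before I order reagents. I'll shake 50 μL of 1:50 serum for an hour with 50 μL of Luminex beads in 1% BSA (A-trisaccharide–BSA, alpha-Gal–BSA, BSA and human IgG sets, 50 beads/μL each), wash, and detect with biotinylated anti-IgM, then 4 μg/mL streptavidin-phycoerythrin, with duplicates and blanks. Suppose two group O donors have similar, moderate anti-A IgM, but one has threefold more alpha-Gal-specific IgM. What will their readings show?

For alpha-Gal IgM to disturb the anti-A reading, the bead sets would have to compete for something scarce, so I checked the amounts. You have 2,500 beads per set. At roughly 100,000 IgM molecules per fully covered bead, each set holds about 0.4 fmol. Assuming 50 μL of streptavidin-phycoerythrin, you add roughly 700 fmol, a hundredfold excess or more even with several labels per IgM. Biotinylated anti-IgM at a usual few μg/mL is similarly plentiful, and unbound serum IgM is washed away first.

Cross-reactive antibodies could be shared between the sets, but alpha-Gal ends in galactose and A in N-acetylgalactosamine, so most alpha-Gal-specific IgM won't bind A. Nor should the beads drain the serum much. Your 1 μL of serum supplies roughly 10 fmol of a specific IgM present at 10 μg/mL, well above their capacity.

That same excess means the alpha-Gal beads themselves could approach saturation within the hour if a donor's level is high. This would compress the alpha-Gal difference without affecting the A beads.

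You should see similar, moderate anti-A readings in both donors and a clearly higher alpha-Gal reading in the donor with more of that antibody, approaching threefold after background subtraction if both are in the linear range. The BSA beads should stay low, as should the IgG beads unless a donor has rheumatoid factor. You can order as planned, and add a further serum dilution if you need the exact alpha-Gal ratio.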